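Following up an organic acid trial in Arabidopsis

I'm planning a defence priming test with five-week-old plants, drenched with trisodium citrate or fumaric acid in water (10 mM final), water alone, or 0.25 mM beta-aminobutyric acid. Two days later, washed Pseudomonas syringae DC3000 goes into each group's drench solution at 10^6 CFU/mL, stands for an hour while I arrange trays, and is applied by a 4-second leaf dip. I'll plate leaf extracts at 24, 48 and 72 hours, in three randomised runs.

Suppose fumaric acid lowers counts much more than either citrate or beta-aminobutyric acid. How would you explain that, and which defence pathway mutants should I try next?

Fumaric acid is a free acid with a first pKa near 3, so 10 mM in unbuffered water has a pH of roughly 2.6. Much of it is then uncharged and can enter bacteria and acidify their cytoplasm. Trisodium citrate is a mildly alkaline salt, and 0.25 mM beta-aminobutyric acid hardly changes the pH. Soil would buffer the drench around the roots, but nothing protects washed DC3000 standing in that solution for an hour.

The likeliest explanation for your result is therefore that you killed or injured most of the fumaric acid group's inoculum before it touched a leaf. Those plants would have lower counts at all three times with no priming at all, and each randomised run would reproduce the effect. Some real priming could occur too, but this design could not separate it out.

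I would hold off on mutants. First, plate each suspension immediately after mixing and after the hour, expecting a steep fall in fumaric acid. Then repeat the experiment with the compounds applied only to the soil, dipping every group in one fresh suspension in 10 mM MgCl2 with the same surfactant concentration. Add leaf counts shortly after dipping to confirm equal starting loads, and adjust the drenches to a common pH.

If fumarate still reduces growth from an equal start, try sid2 and npr1 for salicylate dependence, followed by jar1 and ein2 for jasmonate and ethylene signalling.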